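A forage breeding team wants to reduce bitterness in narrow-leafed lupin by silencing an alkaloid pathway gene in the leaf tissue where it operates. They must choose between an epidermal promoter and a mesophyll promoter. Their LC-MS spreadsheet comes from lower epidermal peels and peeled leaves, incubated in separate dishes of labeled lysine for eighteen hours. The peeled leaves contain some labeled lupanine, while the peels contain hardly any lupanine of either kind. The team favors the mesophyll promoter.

Question 1. How do numbers like these arise?

Each reading reflects what the tissue started with, plus what it made, minus what it lost. Isolated lupin epidermis loses nearly all its alkaloids within hours, so even a major producer can end up blank. Comparing unlabeled lupanine in fresh and incubated peels exposes the loss. Meanwhile, the peeled leaves still carry their upper epidermis, so their signal need not come from mesophyll.

Question 2. What experiment should guide the choice?

Label leaves whole and peel only at harvest. Detach leaves from high-alkaloid plants aged four to six weeks. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole under normal growth conditions, giving controls unlabeled lysine. Collect at least three leaves each at 0, 6, 10, 18 and 24 hours. Remove the lower epidermis and immediately freeze peel and remainder separately in liquid nitrogen. For mesophyll with some veins, attach part of the remainder to a slide, upper side down, freeze it on dry ice and scrape the exposed tissue.

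Measure labeled lysine, which may be easiest as its deaminated fragment, along with unlabeled and fully labeled lupanine at m/z 249.196 and 266.240. Normalize to tissue mass and an internal standard. Calculate percent labeling as 100 × labeled / (labeled + unlabeled).

Question 3. What would justify committing to a promoter?

The chosen tissue should lead early in labeled lupanine and percent labeling, allowing for the effect of existing pool sizes on percentages. A greater supply of labeled lysine should not explain its lead. Because rapid import could mimic synthesis, confirm by quantitative PCR for lysine decarboxylase and copper amine oxidase in fresh fractions, or by mass spectrometry imaging at 6 and 10 hours. Expect the answer to favor the epidermis, but the evidence across cultivars is thin, so the team should test its own line.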